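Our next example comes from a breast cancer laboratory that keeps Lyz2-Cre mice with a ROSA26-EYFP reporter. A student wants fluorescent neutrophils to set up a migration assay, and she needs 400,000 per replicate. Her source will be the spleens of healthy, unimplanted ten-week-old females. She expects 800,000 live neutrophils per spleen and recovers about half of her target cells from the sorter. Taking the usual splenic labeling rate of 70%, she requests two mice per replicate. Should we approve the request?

Before answering, recall when a borrowed labeling rate misleads you. With Lyz2-Cre, labeling depends on where a cell is as well as what it is. Inside a mammary tumor, EYFP may mark only about a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells, even with homozygous Cre. Lung neutrophils can meanwhile be better labeled, and alveolar macrophages almost all positive. A spleen figure can therefore overstate a tumor neutrophil yield three- to fourfold. The evidence is narrow and laboratories disagree, so anyone harvesting tumors should check it in a pilot.

Now look at her donors. They have no tumors. She is applying a healthy spleen rate to healthy spleens, so the usual 60–80% is the right range, and we proceed in the ordinary way.

First, multiply live target cells by the labeled fraction. Here, 800,000 times 0.7 gives 560,000 fluorescent neutrophils per spleen.

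Second, multiply by sort recovery. Half of 560,000 leaves 280,000 collected cells per mouse.

Third, divide the requirement by that yield. Dividing 400,000 by 280,000 gives about 1.4, which rounds up to two mice.

Fourth, see whether the answer survives the low end of the range. At 60% labeling, two spleens supply 480,000 cells, which is still enough.

Finally, on the day of the sort, she gates live single cells, selects those positive for CD11b and Ly6G, and sets the EYFP boundary with a Cre-negative spleen. She collects the positive cells and records their fraction, as she would in any reporter sort.

So yes, we approve two mice per replicate. Using the tumor figure of 0.2 would have called for five, and three of those animals would have been used for nothing.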